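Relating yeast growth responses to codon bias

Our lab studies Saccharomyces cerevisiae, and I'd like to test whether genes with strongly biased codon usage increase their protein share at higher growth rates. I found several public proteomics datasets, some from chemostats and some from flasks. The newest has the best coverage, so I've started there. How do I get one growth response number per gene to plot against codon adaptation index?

Use all the suitable datasets, because that choice matters most. Even an excellent study has its own errors and culture conditions. Its slopes can disagree in sign with another's, and a genome-wide relationship can vanish or point backward.

1. Take every wild-type, steady-state dataset whose fastest growth is at least twice its slowest. Batch and continuous cultures both count, as does ribosome profiling if synthesis is an acceptable proxy. Try to reach dozens of conditions.

2. Map everything to one reference genome and express it as copy fractions. For mass fractions, divide by molecular weight and rescale each sample to sum to one.

3. In each dataset, retain genes detected in half the conditions or more. Add a pseudocount near the smallest detected fraction, around 10⁻⁸. Since zeros can then drive a fit, also run a version treating them as missing.

4. Regress ln(fraction) on growth rate one dataset at a time, with at least three conditions per fit. Record the slope k and standard error SE. Keeping studies apart prevents calibration differences from looking like growth responses.

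5. For genes found in most datasets, calculate Σ(k/SE²)/Σ(1/SE²). This is the number to plot. Inspect the weights, since a few points can line up by luck and overwhelm better data.

6. Report how often signs agree, and show each dataset's own relationship with codon bias.

7. Draw about 100 random subsets of conditions at each of several sizes, redo the fits and weighting, and plot the correlation with codon bias against subset size. Noise pulls correlations toward zero, so a curve still strengthening at full size suggests that the real association is stronger.

The result describes an average across environments, and disagreements may reflect real regulation. The cutoffs and weights are practical defaults from bacterial work, so use the last two steps to judge how well they serve in yeast.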